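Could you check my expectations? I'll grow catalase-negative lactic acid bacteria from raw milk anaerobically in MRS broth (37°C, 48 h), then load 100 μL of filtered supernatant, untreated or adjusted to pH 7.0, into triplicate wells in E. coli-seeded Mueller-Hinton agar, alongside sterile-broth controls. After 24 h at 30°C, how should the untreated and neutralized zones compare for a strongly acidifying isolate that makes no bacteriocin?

Spent supernatant differs from sterile MRS in containing lactic acid and other metabolites, typically at a pH of roughly 3.8 to 4.3 for a strong acidifier. At that pH, much of the lactate and the medium's own acetate is undissociated and can enter E. coli and acidify its cytoplasm. The acetate therefore does not strictly cancel against the sterile control, where it is almost entirely ionized. Its contribution is still acid inhibition, however, and disappears on neutralization.

Hydrogen peroxide is another possible difference, since catalase-negative cultures can accumulate it and pH adjustment would not remove it. A visible zone would probably require roughly millimolar concentrations in the well. Production depends on oxygen, so anaerobic growth should yield very little, and filtration removes the cells that could make more during the aerobic plate incubation. The catalase-positive indicator also degrades small amounts. Peroxide is therefore unlikely to matter here.

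Neutralization itself adds sodium lactate and some volume. Roughly 0.1 to 0.2 M lactate salt, diffusing out of a 100 μL well at neutral pH, is well short of what should stop E. coli. Dilution is only a few percent with concentrated NaOH, far too little to account for the loss of a clear zone.

The untreated supernatant should give a clear, modest zone, roughly 10 to 18 mm across depending on well diameter, agar depth and acid concentration. The pH 7.0 supernatant should give no zone beyond the well, matching sterile broth. That pattern indicates inhibition by organic acids, as expected for this isolate. For unknown isolates it would not exclude bacteriocin production, because the outer membrane of E. coli blocks many bacteriocins from lactic acid bacteria.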